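Does keeping cells cold preserve their natural state? When tissue is dissociated on ice for RNA sequencing, transcription slows, but the cells still activate heat shock genes and a set peculiar to cold. Labelling the RNA made during dissociation, alongside an intact control, exposes these apparently native messages as products of the procedure.

The general point is that cells begin responding before the experimenter begins measuring. Even the mildest available preparation may create a trait that is then attributed to the cells themselves.

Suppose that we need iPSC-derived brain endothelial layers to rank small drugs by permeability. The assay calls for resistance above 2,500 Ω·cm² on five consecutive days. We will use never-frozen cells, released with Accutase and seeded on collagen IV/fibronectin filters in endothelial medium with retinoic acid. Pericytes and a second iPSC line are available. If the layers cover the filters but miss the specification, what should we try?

Avoiding freezing, like working on ice, feels gentle but leaves dissociation in place. Where the sequencer sees too much stress expression, we would see too little barrier, and might reject a good line. Adding pericytes could deepen the misunderstanding, because they restore resistance lost at plating. We would conclude that they induce an otherwise unattainable barrier, and burden every assay with a second cell type.

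Whereas RNA labelling identifies an artifact, this one can be prevented. The ROCK inhibitor Y-27632, often reserved for thawing, also helps fresh cells attach and spread, and its omission can halve resistance and shorten the plateau. Reseed with 10 µM, change both compartments to inhibitor-free medium at 24 hours, and measure daily for a week beside untreated filters from the same pool. Turn to pericytes or the second line only if the treated monocultures still fall short.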